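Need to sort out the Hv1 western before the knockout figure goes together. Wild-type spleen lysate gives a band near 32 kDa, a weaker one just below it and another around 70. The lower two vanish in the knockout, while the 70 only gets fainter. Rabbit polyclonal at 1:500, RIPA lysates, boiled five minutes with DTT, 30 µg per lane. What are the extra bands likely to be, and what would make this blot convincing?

The 32 kDa band is almost certainly Hv1 monomer, and the one below is probably a proteolytic fragment or possibly a shorter isoform. The 70 is most likely a cross-reacting protein, perhaps overlapping SDS-resistant Hv1 dimer, which would explain why it only fades. Uneven loading could do the same.

I'd make these changes for the next blot:

1. Prepare fresh, cold lysates with a full protease inhibitor cocktail, and lyse one piece directly in SDS buffer. If the lower band diminishes, it was proteolysis.
2. Split each sample and compare boiling with 37°C for 30 minutes, using fresh 100 mM DTT. Boiling can aggregate membrane proteins, so a shift from 70 to 32 in wild type alone would support dimer or aggregate.
3. Run a 12% gel, try the antibody at 1:1,000 to 1:2,000 overnight at 4°C, and stain for total protein to check loading.
4. Include a secondary-only strip, since spleen is rich in immunoglobulin.

If the 70 persists, try an antibody against another epitope or preadsorb yours with knockout lysate. Peptide blocking won't settle it, because it can remove cross-reactive bands too.

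For the figure, show three mice per genotype on one uncropped blot, ideally with Hv1-transfected cells as a positive control. Loss of the 32 kDa band is the key evidence, and a labeled nonspecific band is perfectly acceptable.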